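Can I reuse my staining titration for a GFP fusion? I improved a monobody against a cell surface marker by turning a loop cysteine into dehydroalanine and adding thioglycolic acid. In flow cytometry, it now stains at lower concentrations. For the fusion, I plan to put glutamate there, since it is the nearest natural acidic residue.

Reusing that titration could overstate your fusion's affinity and leave cells understained. Your improved reagent is a mixture of D and L epimers, possibly with an altered loop, and encoded glutamate need not reproduce either feature. Some mimics do transfer, but there is too little evidence to give odds.

Before building the fusion, titrate the original monobody, the adduct, the glutamate mutant and chemically treated glutamate mutant on the same cells with identical detection. The treated mutant controls for the procedure itself. Credit the improvement solely to the adduct unless glutamate's curve matches it.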